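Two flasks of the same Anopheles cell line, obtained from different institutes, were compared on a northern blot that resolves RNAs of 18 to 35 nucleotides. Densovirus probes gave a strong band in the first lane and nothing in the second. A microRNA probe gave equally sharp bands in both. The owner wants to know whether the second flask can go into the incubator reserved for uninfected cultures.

Work backward from the band. The probe binds short viral RNAs, which exist only if the cells cut them from longer ones. Persistently infected cells sometimes make virtually none, even when a sister stock makes many. An infected flask and a clean flask can thus give identical blank lanes, however good the microRNA band or long the exposure.

To separate those possibilities, look for the viral genome itself. Run PCR on the second flask's DNA for two densovirus regions and a host gene, alongside positive and water controls. Until then, its status is unknown and it stays out.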